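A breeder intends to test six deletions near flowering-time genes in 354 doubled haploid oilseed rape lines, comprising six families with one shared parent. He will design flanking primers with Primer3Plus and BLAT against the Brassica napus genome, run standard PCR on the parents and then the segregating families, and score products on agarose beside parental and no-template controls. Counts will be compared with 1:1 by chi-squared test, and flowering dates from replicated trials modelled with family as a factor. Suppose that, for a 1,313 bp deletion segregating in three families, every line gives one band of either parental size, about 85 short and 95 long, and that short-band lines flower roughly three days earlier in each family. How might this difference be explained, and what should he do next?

Doubled haploids are homozygous, so flanking primers should give each line one band, either the intact allele or a product 1,313 bp shorter. Where the parents differ, the two classes should be equally frequent. Each line also inherits long parental segments around the marker, because it derives from a single meiosis.

Oilseed rape's duplicated genome raises the possibility that the primers also amplify a related copy. That would normally add a band common to all lines or give some lines both sizes. Here every line has just one parental band, and 85:95 fits 1:1 well (chi-squared about 0.56, P about 0.46), so the marker can be scored as a single locus.

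The three-day difference, repeated within all three families, is therefore best explained by a flowering-time locus at or near the deletion. The deletion might itself hasten flowering, for example by weakening expression of a floral repressor, or it might be inherited alongside the causal variant. These families contain too few nearby crossovers to separate those explanations well, but either makes it a useful marker.

He can use the short band to select for earlier flowering in these crosses. Next he should estimate the effect and its confidence interval across trials, and test the association in unrelated breeding material before applying it more widely. If he wants to establish the cause, he can examine close recombinants and expression of the neighbouring gene.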